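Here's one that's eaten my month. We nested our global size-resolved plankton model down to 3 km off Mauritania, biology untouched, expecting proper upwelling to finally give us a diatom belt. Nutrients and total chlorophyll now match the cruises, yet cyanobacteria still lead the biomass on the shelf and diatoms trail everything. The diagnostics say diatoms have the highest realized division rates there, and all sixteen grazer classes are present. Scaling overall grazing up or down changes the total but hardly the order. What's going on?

My first suspect is that all sixteen grazers share one low-prey refuge, which can overprotect cyanobacteria even in strong upwelling. In these models, each class tends to sit near the biomass at which its grazers break even, so extra diatom growth just feeds more grazers. Scaling all grazing moves those levels together and preserves the order.

Look for a shared threshold, sigmoid or Ivlev factor in the grazing code. If there is one, give each grazer a threshold T = 0.012·V^0.27 mmol C/m³, with its volume V in µm³. In the feeding response, replace its total preference-weighted prey F with max(F − T, 0). Small grazers can then crop cyanobacteria while diatoms accumulate. Also try a coefficient of 0.025, with a shared threshold as the control, before other tuning. The scaling is uncertain, may cost you some grazer classes and may not sustain the largest diatoms.

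Before another full run, calculate shelf budgets for diatoms and cyanobacteria, expressing grazing by each predator, sinking, mortality and transport per unit biomass. That should separate the other causes:

1. Diatoms are too edible. If grazing takes most of their production, inspect the feeding matrix. Classifying them by single cell size exposes them to fast microzooplankton, without the protection of chains and spines. Try multiplying their palatability by 0.5 and 0.25, or increasing their effective prey size.
2. Cyanobacteria's grazers are held down by larger zooplankton, especially in productive water. If small grazer biomass stays flat or falls shoreward while cyanobacteria rise, halve predation on those grazers. If their intake is poor, check their prey preferences and lower their half-saturation constant.
3. Diatoms sink out. Sinking and aggregation settings tuned globally can strip a shallow shelf. A speed of 5 metres per day through a 15 metre mixed layer costs about 0.3 per day. If this term is large, try 1 metre per day or less for healthy cells.
4. Diatoms are flushed away before accumulating. This would show as a large transport loss and a peak downstream. Check shelf residence time and whether the parent model supplies almost no diatoms, in which case add a small boundary seed.

Screen the changes individually in a shelf water column, then run the best through one upwelling season, checking that cyanobacteria still win offshore. If none works, try prey switching, which protects rare classes and penalizes dominant ones, promoting coexistence by construction. Validate any fix against cruise pigments or size-fractionated chlorophyll.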